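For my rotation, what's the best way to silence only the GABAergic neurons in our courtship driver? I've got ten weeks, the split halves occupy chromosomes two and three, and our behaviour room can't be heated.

I'd use Kir2.1, which needs no heat, behind a stop cassette removed only in GABAergic cells.

1. Obtain Gad1-LexA, LexAop-FLP and UAS-FRT-stop-FRT-Kir2.1 now, ideally already combined, so that one cross to your split suffices. Building that stock could take six weeks or more.
2. Confirm expression using Kir's GFP tag and a GABA stain. Compare cell positions and projections with your original driver, because flip-outs can label cells outside it that could affect courtship too.
3. Test about 30 males per genotype, isolated at eclosion and aged four to seven days, alongside no-FLP and parental controls.

If no combined stock exists, pair one split half with the complementary Gad1 hemidriver and use ordinary UAS-Kir2.1. Image this carefully, since it can also include new cells. GtACR1 with retinal is better if developmental silencing worries you, although green light needs its own controls. Avoid GAL80 subtraction, because it doesn't repress p65 or VP16 splits.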